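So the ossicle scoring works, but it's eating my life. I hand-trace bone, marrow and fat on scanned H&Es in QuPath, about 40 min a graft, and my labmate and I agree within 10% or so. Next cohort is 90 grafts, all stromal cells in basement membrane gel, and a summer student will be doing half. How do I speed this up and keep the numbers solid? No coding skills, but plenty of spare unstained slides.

Train a pixel classifier in QuPath. It needs no coding and should cut hands-on time to roughly 5 to 10 minutes a graft, with your existing tracings as the benchmark.

First check the fat in those tracings. Leftover gel can leave round, clear holes that mimic adipocytes even at eight weeks, so you and your labmate could agree and both be wrong. Stain spare slides from several grafts per group for perilipin, with identically processed fat as a positive control, and count only holes with a stained rim. Oil Red O needs frozen sections, since paraffin processing removes lipid.

- Set the image type to H&E and estimate stain vectors. Pick regions from 10 to 12 varied grafts and combine them with Create training image.
- Under Classify, open Train pixel classifier. Start with random trees at about 2 µm per pixel, adding texture features at a few scales.
- Paint small examples of bone, marrow, confirmed fat, fibrous tissue, residual gel and empty space, plus cartilage if present. Gel needs its own class because it can pass for bone or fat.
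- Test on 10 traced grafts that you didn't train on. Aim to match your current 10% agreement, and check that errors don't lean one way in any experimental group.
- Freeze the classifier. For each graft, draw the outline, exclude folds and tears, apply it and inspect the overlay. For batches, use Create script in the Workflow tab, then Run for project.

Fat will probably be the weak spot, since adipocytes, vessel lumens and holes are all white. If perilipin agrees with your tracings, include adipocyte rims in the training strokes and correct large errors by hand. If it doesn't, measure fat on a perilipin slide from every graft and call the H&E class "clear spaces."

If bone and gel get confused, try picrosirius red, which makes bone collagen bright under polarized light while the gel stays largely dark. Otherwise, stick with H&E, stained in as few runs as possible and scanned with identical settings.

Give the student a page of example images and five practice grafts. Blind the filenames, split each group evenly between you, and both score the same 10 grafts spread across the summer to catch drift.

If the classifier won't validate, overlay a grid and count about 200 points per graft, which is unbiased and still much quicker than tracing.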